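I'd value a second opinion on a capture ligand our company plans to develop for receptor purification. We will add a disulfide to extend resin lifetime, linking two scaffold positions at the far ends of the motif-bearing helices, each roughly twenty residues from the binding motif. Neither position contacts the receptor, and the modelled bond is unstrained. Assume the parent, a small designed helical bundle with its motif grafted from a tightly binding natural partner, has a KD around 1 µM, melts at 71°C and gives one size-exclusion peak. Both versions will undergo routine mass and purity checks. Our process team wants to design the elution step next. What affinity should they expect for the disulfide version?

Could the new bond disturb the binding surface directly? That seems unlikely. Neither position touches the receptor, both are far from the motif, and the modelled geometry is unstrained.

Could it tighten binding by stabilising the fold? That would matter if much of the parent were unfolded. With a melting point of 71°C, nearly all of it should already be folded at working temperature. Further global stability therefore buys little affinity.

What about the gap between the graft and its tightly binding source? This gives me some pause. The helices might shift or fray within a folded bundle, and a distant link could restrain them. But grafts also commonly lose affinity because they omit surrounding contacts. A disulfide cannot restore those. Can I tell which explanation applies? No. A high melting point and one size-exclusion peak would look the same with misaligned helices, and mass and purity checks say nothing about alignment.

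This bond joins the very helices that carry the motif. They are stiff, so fixing their far ends can set its geometry. If only a few percent of the parent is in the binding shape, holding it there could tighten binding tenfold or more. That mechanism is a guess, and I would expect little gain if the natural partner also bound near 1 µM once stripped of the omitted contacts. We do not know that.

Elution designed for a micromolar ligand could therefore leave receptor stuck on the resin. I would tell the team to allow for 100 nM or even tens of nanomolar. Measure KD and off-rate for both versions from 5 nM to 50 µM, exclude linked dimers on a nonreducing gel, and only then fix the elution step.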